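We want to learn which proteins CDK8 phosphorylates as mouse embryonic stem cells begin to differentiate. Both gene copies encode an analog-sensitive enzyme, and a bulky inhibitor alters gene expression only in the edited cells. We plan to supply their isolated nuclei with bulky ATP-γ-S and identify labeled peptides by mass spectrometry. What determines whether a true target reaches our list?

A site can accept label only if it is unphosphorylated. For S copies of a site, a vacant fraction f, active kinase concentration E and time t, a simple model gives:

labeled copies = S × f × (1 − exp(−kEt)),

where k describes labeling efficiency. Detection requires this number to exceed the instrument's threshold. An inhibitor response establishes no such thing, so a sound knock-in can miss real substrates.

When kEt is small, the expression becomes SfkEt. Whether E or f is low, raising E then increases labeling of the sites that remain vacant.

Therefore, express additional tagged analog-sensitive CDK8 in the edited cells before harvest. Because E counts only functional complexes, both immunoblot for increased CDK8 and immunoprecipitate it to demonstrate cyclin C binding.

Experimental support is limited, so test the prediction. Alkylate labeled aliquots with p-nitrobenzyl mesylate and compare thiophosphate ester blots from supplemented, unsupplemented and negative-control nuclei. Supplementation is unnecessary if the knock-in already labels strongly and specifically and recovers known targets.

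Higher E also exposes poor, nonphysiological substrates. Check candidates by inhibition at endogenous levels and with purified kinase.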